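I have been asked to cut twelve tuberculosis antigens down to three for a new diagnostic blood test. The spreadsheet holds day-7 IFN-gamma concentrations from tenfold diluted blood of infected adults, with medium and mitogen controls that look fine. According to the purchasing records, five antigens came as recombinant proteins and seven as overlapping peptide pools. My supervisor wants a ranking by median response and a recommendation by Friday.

Sorting this column could simply sort the antigens by how they were supplied. Peptides that work overnight can give almost nothing in week-long whole blood, probably because proteases remove them while the dividing cells still need stimulation. The mitogen wells would never show that.

So I cannot rank across formats or drop any pool for being negative. For a fair day-7 ranking, I need all twelve as proteins at 5 µg/mL, with endotoxin below 20 EU/mg to keep exposure under 0.1 EU/mL. I will include a known protein antigen and an irrelevant protein made the same way, subtract each donor's background, and set thresholds from unexposed donors. If proteins are unaffordable, I can compare all twelve as peptides by overnight ELISpot, accepting that this favors circulating effectors.

The evidence is thin and laboratories disagree, so first I will try a known antigen in both formats, overnight and at seven days, in infected and unexposed people. Peptide responses appearing only overnight would support my concern. Friday's recommendation will be this retest.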